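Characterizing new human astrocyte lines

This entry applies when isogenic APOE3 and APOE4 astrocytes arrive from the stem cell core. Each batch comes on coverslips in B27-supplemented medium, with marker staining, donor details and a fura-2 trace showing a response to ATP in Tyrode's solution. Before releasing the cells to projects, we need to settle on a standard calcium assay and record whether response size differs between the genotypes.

1. Test baths with and without 10% FBS before adopting either. In immortalized astrocytes, 2-5 minutes without serum lifts APOE3 peaks to APOE4 levels, concealing a gap of two- to threefold. B27 conceals it too. Evidence is limited to one immortalized pair, so our cells may behave differently.
2. After dye loading, rest all coverslips for 20-30 minutes in pH 7.4 medium with 10% FBS. This allows de-esterification and gives a common starting point.
3. Keep one set in serum, withdraw serum from another for five minutes, and return a third to serum for five minutes after withdrawal. Reversal helps distinguish regulation from damage.
4. Record at 37°C with 100 µM ATP dissolved in each set's own bath, so that stimulation does not wash serum away.
5. Compare peak rises in background-corrected F340/F380 across at least three batches. Test the genotype-by-medium interaction, which shows whether the bath changes the answer.
6. Repeat with another serum lot and account for donor sex, since either could matter. State the bath with every result, because neither reproduces brain extracellular fluid.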